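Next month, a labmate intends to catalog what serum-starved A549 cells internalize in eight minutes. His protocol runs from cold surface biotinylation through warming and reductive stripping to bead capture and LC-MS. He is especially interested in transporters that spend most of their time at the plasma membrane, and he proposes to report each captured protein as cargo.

A stripped cell still carries some surface biotin, and the beads collect it along with true cargo. For his transporters, that remnant could rival the amount taken in.

Its size varies among labs, so he needs his own number. He should fix and permeabilize cells, stain with fluorescent streptavidin and read them by cytometry, scaling between unlabeled and cold, unstripped samples. Stripped cells that never left the ice show the remnant, and the increase with warming shows uptake. If the remnant matters at the low uptake expected of transporters, he should block it on cold, intact cells with free streptavidin, at 25 µg/mL for 30 minutes, then wash well and lyse without reductant.

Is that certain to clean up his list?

No. In HeLa cells, blocking eliminates detectable surface label and spares internal label. It hasn't been shown to survive lysis and capture, or to prevent more false identifications than subtraction does. He must check that his cold signal declines while net uptake is retained.

He should proceed with a matched, never-warmed LC-MS control, subtract its peptide areas and withhold any transporter close to that baseline.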